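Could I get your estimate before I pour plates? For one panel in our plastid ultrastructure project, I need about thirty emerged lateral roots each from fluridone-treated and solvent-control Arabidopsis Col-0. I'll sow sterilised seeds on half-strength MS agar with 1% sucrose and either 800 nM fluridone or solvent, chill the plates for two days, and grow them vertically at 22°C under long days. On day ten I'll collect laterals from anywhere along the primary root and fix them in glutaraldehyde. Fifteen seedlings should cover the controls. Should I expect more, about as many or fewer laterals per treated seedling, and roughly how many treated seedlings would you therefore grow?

Fifteen control seedlings are enough because a healthy ten-day-old plant has a long primary root, green leaves supplying sugar and auxin, and normal signals for starting branches. To carry that number over to treated plants, we need those features to survive the treatment.

Fluridone blocks phytoene desaturase, an early enzyme in carotenoid synthesis. At 800 nM from germination, it should leave seedlings largely bleached, with little photosynthesis and poorly developed leaves. The sucrose will keep them alive and support some growth, but it will not fully replace a working shoot. Their primary roots should therefore be shorter, with less room for branches. Carotenoids also supply signals that help establish branching sites, so sugar alone is unlikely to restore the count.

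There is an argument in the other direction. Carotenoids are precursors of abscisic acid and strigolactones, both of which can restrain branching, so removing them might seem to promise more laterals. That would matter most in an otherwise vigorous plant whose branches were being held back by stress. Your plates impose little such stress, and the seedlings will be short of carotenoids from the start. Slightly quicker germination will not compensate either, since chilling already encourages the controls to germinate promptly.

Collecting along the whole root helps, but only emerged laterals count, and many treated plants may have none. For planning, I would allow one usable lateral per three or four seedlings. Thirty would then take 90 to 120 plants, before losses in germination and handling.

Expect markedly fewer laterals per treated seedling, and grow about 150 treated seedlings alongside your fifteen controls. I am quite sure of the direction, but the yield is a reasoned estimate that could be off twofold or more.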